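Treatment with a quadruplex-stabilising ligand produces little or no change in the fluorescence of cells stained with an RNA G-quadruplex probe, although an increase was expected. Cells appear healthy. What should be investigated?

Investigate competition between the ligand and the probe first. Many of both stack on the same outer G-quartets, so the ligand can stabilise more quadruplexes while leaving fewer sites for the probe. To test this, mix about 1 µM folded quadruplex RNA with 1 µM probe in 100 mM KCl and titrate in 0 to 10 µM ligand, including ligand-only wells. Falling fluorescence indicates displacement or quenching, either of which undermines the assay. Fixing and washing thoroughly before staining may help, but a different readout is safer.

Next, check that the staining can report a change. RNase A treatment of fixed, permeabilised cells should remove most of the signal. If it does not, background or DNA binding is dominating. Try two to five times less probe, and confirm that no pixels are saturated. DHX36 knockdown is a useful positive control because it should favour folding without occupying the binding site.

The ligand may also not be reaching the RNA, as some accumulate in lysosomes or act mainly on nuclear DNA. Healthy cells do not establish that exposure was adequate. Try fresh stock at 1, 3 and 10 µM for 2, 6 and 24 hours against vehicle, ideally alongside carboxypyridostatin, which favours RNA quadruplexes.

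Finally, whole-cell averages can conceal a local response. Measure cytoplasmic intensity and foci per cell separately from the bright nucleoli, using identical settings across three independent experiments.

If competition is confirmed, try BG4 immunostaining with an RNase control. It has detected ligand-induced increases, although ligands can affect antibody binding too. Methanol and formaldehyde can give different results, so keep fixation constant. For a test independent of probe binding, compare luciferase reporters carrying a 5′ UTR quadruplex or its non-folding mutant, normalised to their mRNA levels. If the positive control responds and these assays also stay flat, the ligand probably has little effect on RNA folding in these cells.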